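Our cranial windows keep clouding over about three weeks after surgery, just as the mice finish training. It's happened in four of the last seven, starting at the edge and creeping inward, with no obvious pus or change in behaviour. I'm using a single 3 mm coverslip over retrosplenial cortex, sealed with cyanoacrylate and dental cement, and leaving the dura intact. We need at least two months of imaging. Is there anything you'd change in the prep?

I'd switch to a stacked glass plug. Clouding that creeps inward at three weeks is usually bone regrowth or dural thickening in the gap under a single coverslip.

1. Bond two 3 mm #1 coverslips to a 4 or 5 mm one with UV-cured optical adhesive. Fit the plug snugly, resting gently on the dura, and use just one small disc if vessels blanch.
2. Thin the surrounding skull so the top glass sits flat, and hold it down while cementing. Avoid compressing the sagittal sinus.
3. Limit inflammation by drilling in short bursts with cool saline, clearing all bone chips and blood, and keeping cyanoacrylate off the dura.
4. Ask your vet about preoperative dexamethasone, typically 2 mg/kg, alongside your analgesia.

Check the four cloudy windows under a dissecting scope. Bone looks white with a sharp front, whereas thickened dura is a diffuse film, often with new vessels. Bubbles or moving glass suggest a failed seal, which calls for drier skull and an adhesive cement such as Metabond.

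Bone won't clear by itself, but you can sometimes rescue a trained mouse by removing the regrowth and replacing the window, if your protocol allows. If plugs also cloud, implant the headplate first, train, and add the window about two weeks before imaging.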